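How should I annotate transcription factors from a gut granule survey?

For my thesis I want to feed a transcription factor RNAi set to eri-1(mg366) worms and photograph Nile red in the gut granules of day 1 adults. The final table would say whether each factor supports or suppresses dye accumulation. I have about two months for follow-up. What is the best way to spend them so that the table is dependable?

Spend them first on finding out whether your hits point the same way in N2. You might expect an enhanced strain only to magnify effects, and for many genes it does. Others reverse. One is a transcription factor, elt-2, whose knockdown roughly triples the signal in N2 but lowers it in eri-1.

I would work in this order.

1. Test all hits in N2, in four biological replicates. Take log fold changes against each strain's own vector control and graph the strains against each other. Keep the sign changers, making sure that the replicates are tight enough to tell them from effects that have just faded.

2. Feed those clones to both strains in a single experiment, from the same cultures, and score at the same stage. Add empty vector and pgp-2 RNAi, which should dim the granules.

3. Look for stalled development and injured guts, especially since many transcription factors are needed for growth. If healthy worms still disagree, get a mutant allele or do a rescue to learn the whole-animal loss-of-function direction.

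4. With any time left, explore why. One guess is that eri-1 allows deeper silencing, or silencing in resistant cells such as neurons. Dilute the RNAi bacteria, then compare gut-only and neuron-only knockdown. If diluted RNAi makes eri-1 move the way N2 does, strength matters, though that could mean either less depletion or fewer tissues. Opposite gut and neuron results suggest that it is the tissues.

Is this sure to work? No. Step 4 has no track record with these reversals, and the cause could instead lie in eri-1's physiology or in variation between runs. Steps 1 to 3 are useful under any of those explanations, and your table rests on them.

So annotate the merely weaker hits as planned, and shelve any flip that fails step 2 as a likely run difference. Give each healthy, repeatable flip an entry for both strains, and write "supports" or "suppresses" according to the mutant or rescue.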